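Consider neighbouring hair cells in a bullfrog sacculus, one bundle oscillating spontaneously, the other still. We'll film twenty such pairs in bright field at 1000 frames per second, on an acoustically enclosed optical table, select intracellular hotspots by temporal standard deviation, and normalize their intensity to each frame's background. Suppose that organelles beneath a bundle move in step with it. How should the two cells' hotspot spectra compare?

Reading motion from intensity works best in a thin, steadily lit specimen, where a small shift of a contrasting edge changes a pixel roughly in proportion. Organelles provide such edges, and bullfrog bundles oscillate at roughly 5 to 50 Hz, comfortably below the 500 Hz limit of this recording.

Could the setup supply the fluctuations instead? Selecting pixels by standard deviation will find hotspots even in a still cell, but camera noise is mostly broadband. Background normalization removes most shared lamp flicker. It doesn't remove vibration at sharp edges, but the enclosed table reduces that, and any remainder should appear at the same frequencies in both neighbours. To mimic the result, it would have to favour the active cell and match each bundle's own rhythm across twenty pairs, which I find very unlikely.

The property this epithelium lacks is thinness. Viewed from above, the light crosses both soma and bundle, so a defocused image of the moving bundle could modulate pixels inside the cell. That could be appreciable just beneath the apex, especially with a narrow condenser aperture, but should become weaker and more diffuse with depth. It would add power at the same frequency in the same cell, leaving the predicted contrast intact. If I were arguing backwards from a peak to organelle motion, I would check that the signal is sharpest with the organelle in focus and has opposite signs on its two edges. Here that motion is given.

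I therefore expect hotspots in the oscillating cell to show a peak at its bundle's frequency, broadened by irregular cycling and possibly accompanied by harmonics. The still cell should lack that peak, showing a smooth background that falls from slow intracellular motion to the noise floor. Any residual instrumental lines should appear in both.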